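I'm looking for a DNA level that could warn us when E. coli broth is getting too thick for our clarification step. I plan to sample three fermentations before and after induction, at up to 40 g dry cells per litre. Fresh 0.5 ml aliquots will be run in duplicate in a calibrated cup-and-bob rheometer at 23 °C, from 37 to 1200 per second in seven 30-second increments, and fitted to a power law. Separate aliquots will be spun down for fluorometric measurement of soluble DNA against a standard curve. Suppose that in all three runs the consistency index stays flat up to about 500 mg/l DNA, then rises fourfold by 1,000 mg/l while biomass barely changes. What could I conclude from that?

Broth viscosity comes mainly from the volume occupied by cells and from polymers dissolved around them. When E. coli lyse, they release very long chromosomal DNA, which thickens the liquid steeply once the chains overlap and entangle. The consistency index is the fitted viscosity at a shear rate of one per second, and the flow index describes how much the broth thins as shear increases.

Because long DNA is fragile, it is reasonable to ask whether the measurement itself changes the sample. Here, each fresh aliquot gets the same three and a half minutes of shear, reaching 1,200 per second only at the end. The broth has already spent hours passing an impeller, where local stresses are generally greater. Any further breakage would also lower the readings, most of all in the DNA-rich samples, so it could slightly understate a fourfold rise but would not create one.

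You could therefore conclude that the thickening is real, and that soluble DNA tracks it reproducibly in this process. Biomass barely changes, so cell concentration does not explain it. A plateau followed by a steep rise fits accumulating lysis, with DNA the likely main contributor, although other cell contents are released alongside it. DNA does not have to be the sole cause to be a useful warning.

About 500 mg/l marks the onset of thickening for this strain and these operating conditions. I would set the alert somewhat lower, perhaps around 400 mg/l, adjusting for assay scatter and for how quickly DNA climbs while you wait for the result and arrange the harvest. To turn that warning into a firm operating limit, use the consistency and flow indices together to calculate viscosity at the shear rate relevant to your clarifier, and find the DNA level at which it exceeds what that step can handle.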